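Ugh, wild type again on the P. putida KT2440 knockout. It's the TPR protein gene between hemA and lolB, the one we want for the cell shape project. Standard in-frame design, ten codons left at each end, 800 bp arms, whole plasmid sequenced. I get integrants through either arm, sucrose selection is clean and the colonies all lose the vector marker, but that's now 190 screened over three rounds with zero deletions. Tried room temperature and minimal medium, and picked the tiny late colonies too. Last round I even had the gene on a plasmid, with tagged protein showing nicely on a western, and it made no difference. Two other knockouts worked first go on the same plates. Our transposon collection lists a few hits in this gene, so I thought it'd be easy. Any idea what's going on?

I suspect your deletion lowers expression of lolB and ispE, the essential genes just downstream. An in-frame design preserves translation, but can still remove an internal promoter or destabilise the transcript. That would explain why supplying the protein didn't help, and why transposon hits are tolerated, since they can leave the promoter intact or provide their own. I'd stop screening this construct.

Instead, put a gentamicin cassette (aacC1) between your existing arms, pointing towards lolB, with its own promoter and no terminator. Your gene looks like the counterpart of P. aeruginosa lbcA, which resists in-frame deletion but tolerates this replacement, in that orientation only. The cassette's promoter probably sustains the downstream genes, though that's unproven and KT2440 may differ. Counterselect on sucrose plus gentamicin to eliminate revertants, then confirm that both the vector and the intact gene are gone, as single crossovers are resistant too. Leave the cassette in, since the strain may depend on it.

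Before cloning, check that you haven't clipped the lolB ribosome binding site through a misannotated start. Meanwhile, map the positions and orientations of those transposon hits, and look in available KT2440 RNA-seq or transcription start data for a start within the gene. Hits confined to the 5' portion, or to one orientation, would fit. For a direct test, put the last 500 bp or so ahead of a promoterless reporter.

If you need an unmarked allele, try a smaller in-frame deletion that keeps roughly the last 500 bp, adjusting once you know where transcription starts. Keep the first 100 to 150 bp as well, in case the divergent hemA control region reaches into the gene. Two early stop codons are another option, although they could reduce transcription coming from upstream. Include a restriction site for easy screening.

You can also supply lolB and ispE together from a plasmid or mini-Tn7 and resolve your existing integrants again, which tests the explanation directly. Should all that fail, the protein may really be needed and your tagged version inactive, since a western only shows it's made. Then try an untagged, inducible copy for depletion, as CRISPRi could silence the downstream genes too.

Whichever allele you use, compare lolB and ispE transcripts with wild type and confirm that the TPR gene alone rescues any shape phenotype, because altered LolB or IspE levels could themselves change morphology.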